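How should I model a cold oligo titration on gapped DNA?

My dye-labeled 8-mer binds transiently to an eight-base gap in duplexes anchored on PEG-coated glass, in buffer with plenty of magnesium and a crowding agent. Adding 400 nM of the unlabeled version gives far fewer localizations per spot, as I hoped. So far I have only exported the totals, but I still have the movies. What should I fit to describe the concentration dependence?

Most people would scale the arrival rate by the fraction of empty gaps and leave the lifetime fixed. However, 400 nM complement can also end binding events early, with no designed toehold, so that fit could exaggerate blocking. Go back to the movies and extract lifetime τ and frequency separately. Extend this over 0–600 nM for both your oligo and a one-mismatch control, which should act much more weakly. Try 1/τ = 1/τ₀ + kC against concentration C, fitting k. Reports of shortening are mixed, so check the slope and fix τ only if it is flat.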